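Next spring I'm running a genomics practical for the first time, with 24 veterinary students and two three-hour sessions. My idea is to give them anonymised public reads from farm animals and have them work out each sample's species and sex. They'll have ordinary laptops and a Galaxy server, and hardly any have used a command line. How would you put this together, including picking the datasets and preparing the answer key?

I'd run it entirely in Galaxy, with 12 pairs of students each handling two samples, identifying species in the first session and sex in the second.

Choose cattle, sheep, pig and chicken, with three animals each and both sexes represented, so every sample is analysed by two pairs. Chicken provides a good surprise because females are ZW. Search ENA for Illumina whole-genome runs with sex in the BioSample record, avoiding pooled, RNA and capture data. Subsample to about 500,000 read pairs, which is ample for sexing, and replace both filenames and read headers, since accessions give the answer away.

In session one, spend half an hour introducing Galaxy, then have students run FastQC and map to a single FASTA of candidate mitochondrial genomes, including goat and horse as decoys. The genome attracting most high-quality alignments identifies the species. Check that each subsample has enough mitochondrial reads, as bird blood and semen can have few. In session two, students map to the appropriate nuclear genome with Bowtie2, filter at mapping quality 30 and run samtools idxstats. In a spreadsheet, they divide reads per base on X or Z by the autosomal value, which in theory gives 0.5 or 1.0. Finish by plotting the class results together.

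Build the key by running the final files through the exact student workflow. Record each code, accession, species, recorded sex, reference version, mitochondrial counts, ratio and runtime, and replace any sample that disagrees with its metadata. On the sheep reference Oar_v4.0, X ratios can run low in both sexes, with normal ewes below 0.8, so set the expected ranges from several known ewes and rams before rejecting one. Supply a chromosome name lookup, because some references label them only by accession. For quick finishers, mix bull and cow reads equally to simulate a freemartin's blood.

The main risk is queueing, so ask the administrator early about genome indexes and capacity, or request Training Infrastructure as a Service on a public Galaxy server. Create accounts beforehand, have a novice try the handout, and keep completed histories ready to share if jobs stall.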